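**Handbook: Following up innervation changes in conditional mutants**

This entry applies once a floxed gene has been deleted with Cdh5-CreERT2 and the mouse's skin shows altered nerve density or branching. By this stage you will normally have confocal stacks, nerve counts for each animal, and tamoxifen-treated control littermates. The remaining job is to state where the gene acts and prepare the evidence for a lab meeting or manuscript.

Common practice is to call these animals endothelial knockouts and conclude that vessels instruct nerves. That overlooks the perineurium, whose cells surround nerve bundles, make VE-cadherin and undergo recombination in this line. Removing a receptor from them can change branching. Cre-negative and Cre-only controls cannot tell the two sites apart.

1. **Map a sensitive reporter using your exact tamoxifen schedule.** Perineurial labeling is known from juvenile dorsal skin and may vary with age, dose and tissue.

2. **Examine thick sections plane by plane after CD31 and neurofilament staining.** Score CD31-negative tubes enclosing axons as perineurium, because shape and VE-cadherin are shared with vessels. Choose bundles of more than five fibers, which nearly always have the sheath.

3. **Sort by reporter and measure target expression and deletion.** A CD31 gate would lose the cells in question. Recognize them by Krt19, Slc2a1, Itgb4 and Perp with no Pecam1, and check labeled Schwann and mural cells as well. If all non-endothelial populations lack expression or retain the gene, the concern largely disappears.

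4. **Otherwise, repeat the knockout with a discriminating driver.** This step carries the attribution, because labeling alone cannot show where a phenotype originates. Use Krt19-CreERT to test perineurium without hitting skin vessels. To claim an endothelial role, use a line you have shown to spare perineurium.

5. **In the Krt19 cross, count branch points per reporter-positive nerve structure.** Recombination is sparse, so including unlabeled nerves dilutes any effect. Controls must therefore carry the driver and reporter too.

6. **Match hair cycle stages and assess follicle morphology and cycling.** Nerves remodel through the cycle, and Krt19-CreERT also acts in follicles.

7. **Limit the conclusion to what was tested.** A reproduced defect supports a sheath contribution, while a negative leaves it open. Functional evidence is limited to one receptor, so assume no direction of effect. Pending these results, report a requirement in Cdh5-expressing cells and name both candidates.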